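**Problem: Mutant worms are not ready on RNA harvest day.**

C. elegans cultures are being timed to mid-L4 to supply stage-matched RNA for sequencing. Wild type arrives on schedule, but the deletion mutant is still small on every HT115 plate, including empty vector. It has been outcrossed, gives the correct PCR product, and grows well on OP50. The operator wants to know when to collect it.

**Action:** Check the strain before rescheduling, or you may profile the effects of an unrelated mutation. RB2355, for example, has a background copper-importer defect that is mild on OP50 and severe on HT115 even without RNAi. Other stocks may have other causes.

Time several outcrossed lines, wild type and an independent null on both diets. Keep the empty-vector HT115 pure by plating bleached eggs, as just 1% OP50 can disguise the delay. Harvest only lines that match the independent allele on HT115. If none does, suspect linkage and use that allele instead.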